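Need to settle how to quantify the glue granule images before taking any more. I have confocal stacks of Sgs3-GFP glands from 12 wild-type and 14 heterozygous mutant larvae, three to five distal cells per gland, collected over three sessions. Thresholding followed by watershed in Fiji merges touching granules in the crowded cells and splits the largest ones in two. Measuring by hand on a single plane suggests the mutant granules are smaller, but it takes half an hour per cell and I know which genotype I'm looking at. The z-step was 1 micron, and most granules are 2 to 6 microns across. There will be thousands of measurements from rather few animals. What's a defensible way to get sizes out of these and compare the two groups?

I'd segment in 2D with Cellpose, measure each granule at its widest plane and compare animals. Your stacks are usable for diameters, but 1 micron steps are too coarse for reliable volumes of the smaller granules.

- Have a colleague code the filenames. Correct Cellpose's outlines on five to ten crops spanning both genotypes and all sessions, retrain, then freeze the settings.
- Link outlines across slices and take each granule's largest area to calculate its equivalent diameter. Use a consistent depth range and exclude granules cut by the stack edges.
- Validate against blind hand measurements on fresh crops, checking that errors are similar between genotypes, especially in crowded cells.
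- Take the median per cell and average these per larva, giving n of 12 and 14. Fit a linear model with genotype and session, then plot every larva and report the difference with its 95% confidence interval. A mixed model with cells nested within larvae is also fine.

Check that each session included both genotypes and that stages match, because granules enlarge as they mature. If genotype and session coincide, you'll need new, matched images.

Should segmentation fail, hand-measure about 20 granules per cell, blind and at their widest plane, sampled with a counting frame. For further imaging, more larvae will help more than more cells.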